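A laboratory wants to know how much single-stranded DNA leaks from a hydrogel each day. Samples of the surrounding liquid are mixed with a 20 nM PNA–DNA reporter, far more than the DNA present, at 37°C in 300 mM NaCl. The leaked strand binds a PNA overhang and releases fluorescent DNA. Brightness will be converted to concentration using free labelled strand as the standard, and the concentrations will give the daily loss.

Each fluorescent strand arises from one displacement. With reporter R nearly constant, input I obeys dI/dt = −kRI, so the fraction detected is 1 − exp(−kRt), reaching 90% at 2.3/(kR).

All-DNA rules, with six toehold bases giving 10⁶ M⁻¹s⁻¹, predict two minutes. With PNA, however, k keeps growing through ten bases and only nears 10⁵ M⁻¹s⁻¹, so a two-minute reading understates leakage roughly fivefold or worse.

Therefore use ten bases and expect 90% after about 20–65 minutes, taking k down to 3 × 10⁴. These rates are approximate, so verify completion using a known input.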